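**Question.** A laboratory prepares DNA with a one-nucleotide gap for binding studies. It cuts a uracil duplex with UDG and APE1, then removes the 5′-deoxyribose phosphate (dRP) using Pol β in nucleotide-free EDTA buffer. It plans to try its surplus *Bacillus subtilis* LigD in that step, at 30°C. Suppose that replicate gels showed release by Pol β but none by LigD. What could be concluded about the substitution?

**Model answer.** A negative result from a minimal mixture invites caution, because enzymes may need adjoining structure to engage their targets. Indeed, LigD detectably releases dRP only after the gap is filled, probably because the upstream end must meet the downstream duplex. Without manganese and the templated nucleotide, this substrate hides its lyase activity.

That would matter if the question were whether LigD has a lyase. Here, however, the desired product must keep its gap. Allowing synthesis, or starting from a pre-filled nick, would yield the wrong DNA, so the filling requirement cannot change the decision.

The comparison tests exactly the job required and needs no additional reactions. The laboratory could conclude that its LigD is unsuitable for this step, and should continue using Pol β.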